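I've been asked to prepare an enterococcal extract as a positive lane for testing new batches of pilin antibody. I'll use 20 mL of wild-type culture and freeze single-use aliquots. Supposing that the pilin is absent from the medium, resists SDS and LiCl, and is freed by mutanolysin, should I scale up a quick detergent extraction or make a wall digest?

This is the pattern that tempts people to treat whatever accompanies a structure as part of it. Microscopists do that when they assign a protein to one membrane pit although it sits on the adjoining one. My pilin could likewise be merely stuck in the wall, since even sortase-free cells can give these fractions.

But that only misleads me if my conclusion concerns the bond. I need a lane containing antigen, and trapped pilin will serve as well as anchored pilin. Detergent would leave it behind either way.

I'll digest with mutanolysin in 0.5 M sucrose with protease inhibitors, spin out the protoplasts, and freeze the supernatant as "wall extract".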